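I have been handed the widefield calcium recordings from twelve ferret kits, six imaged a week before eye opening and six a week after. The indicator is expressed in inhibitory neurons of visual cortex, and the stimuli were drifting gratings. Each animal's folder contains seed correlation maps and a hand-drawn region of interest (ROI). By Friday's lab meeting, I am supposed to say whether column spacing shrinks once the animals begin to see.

First I need to know what my code would report if the young kits had no columns. A wavelet search always picks a wavelength. Broad correlation cropped by an ROI makes a plateau, whose edges can yield a believable spacing, and similar outlines would make the kits agree.

So I will run every animal twice. The real maps get Morlet fits (k = 7, 24 orientations, 0.5–1 mm in 0.005 mm steps), with the best local wavelengths averaged per kit. Then I will fill that kit's ROI with a constant correlation and fit it identically. If our code subtracts the mean, I will substitute a smooth, nonperiodic decay with matched noise.

Within each age, I will run a paired test of real against null and show both values with the confidence interval of their difference. I will also look for repeating patches.

I can only talk about shrinkage if both ages have patches and depart from their nulls. If the younger kits fail, Friday's slide says that their evoked spacing could not be established, which leaves open whether they have modules.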